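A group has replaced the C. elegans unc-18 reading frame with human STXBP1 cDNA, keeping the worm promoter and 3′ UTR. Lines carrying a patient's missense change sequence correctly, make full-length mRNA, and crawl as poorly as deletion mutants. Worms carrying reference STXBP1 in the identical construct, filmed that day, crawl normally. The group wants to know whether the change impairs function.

Rescue requires both a capable protein and enough of it, and mRNA proves neither. A null-like knock-in therefore has two possible sources, the coding sequence and the layout. Human PTEN, for instance, fails between the daf-18 promoter and UTR, yet rescues as native promoter, GFP::T2A, PTEN, unc-54 3′ UTR and retained selection cassette.

Here reference STXBP1 restores crawling, which eliminates the layout and leaves the missense change. Keep the construct, compare variant with reference across replicate plates, and report loss of function in this assay.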